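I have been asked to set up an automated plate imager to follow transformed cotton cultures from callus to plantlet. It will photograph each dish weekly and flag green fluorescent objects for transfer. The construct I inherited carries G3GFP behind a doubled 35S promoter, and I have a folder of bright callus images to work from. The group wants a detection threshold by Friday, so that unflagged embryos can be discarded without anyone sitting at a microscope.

I could set the threshold from the callus pictures, but that assumes the reporter keeps its brightness as cells differentiate. In cotton, G3GFP turns pale in somatic embryos, while sfGFP and Clover stay bright with the same vector and promoter. The imager could reject perfectly good transformants. Nobody knows why the variants diverge, but doubled 35S can drive strong signal in embryos at four months, so the protein is what I should change first.

Here is what I need to do.

1. I will put sfGFP into our vector. Tobacco infiltration will tell me that the construct works, and nothing about its later brightness.
2. If the group wants to keep G3GFP, I will regenerate several independent lines of it beside sfGFP lines and empty-vector controls.
3. I will turn off automatic exposure and use fixed green settings for callus, embryos of matching stage and regenerated organs.
4. At each stage I will subtract the empty-vector signal, then divide G3GFP brightness by sfGFP brightness. A ratio that drops after differentiation across lines implicates the variant. If both reporters dim, I will investigate the promoter or tissue.
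5. Dim material will get PCR and a western blot before anyone labels it untransformed or silenced. On plantlets I will image young leaves, since old ones can look faint despite holding plenty of protein.
6. Once we have seed, I will check that fluorescence segregates with the transgene.

The known ranking is qualitative, comes from one cultivar and does not exclude insertion effects, so I cannot turn it into a correction factor for the software. On Friday I can deliver a threshold for callus. The embryo threshold has to come from verified embryos, and automatic discarding stays off until then.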